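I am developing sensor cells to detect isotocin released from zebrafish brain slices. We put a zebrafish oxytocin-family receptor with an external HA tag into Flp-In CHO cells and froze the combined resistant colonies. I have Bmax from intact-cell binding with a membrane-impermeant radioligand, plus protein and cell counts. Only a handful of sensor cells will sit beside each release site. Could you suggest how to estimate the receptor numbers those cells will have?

A binding value arises by summing radioligand over many thousands of cells, so it comes out the same whether they all contribute equally or a minority supplies most of the sites. Your cells were chosen only for surviving an antibiotic. Despite their shared insertion site, they could be uniform or could run from no detectable receptor to very large amounts. This depends on the receptor, and the evidence is too limited to give odds for yours. Assuming uniformity could make you read a silent sensor as an absence of release.

Here is what I would do.

1. Establish the shape before relying on any per-cell estimate. Label chilled, living cells with anti-HA, since your ligand sees surface sites. Permeabilising would add internal receptor that it never reached. Image the cells, count all nuclei and use parental CHO cells to define a negative.

2. Work out the mean as M = 0.602 × Bmax × P, where Bmax is in fmol/mg and P is pg of protein per cell.

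3. Remove background, rescale the signals so that they average M, and repeatedly sample groups the size of your handful. You can instead use a negative fraction f and an expresser mean m = M/(1 − f). Lognormal expressers with coefficient of variation c have σ² = ln(1 + c²) and μ = ln(m) − σ²/2. If a quarter were negative, for example, the rest would average a third above M.

4. Before the images arrive, explore f = 0, 0.25 and 0.5 with c spanning 0.35 to 1.5, leaving M unchanged. Include a version in which negatives retain a little receptor, which might still signal. These are assumptions, so a design that works under only some of them must wait for measurement.

5. Check the simulated mean, proportion of negatives and highest counts against the observations. Then apply isotocin and co-stain HA with a signalling marker, comparing labelled and unlabelled neighbours in each well.

A single tight positive peak would let you treat the sensors as similar. Otherwise, consider sorting the top tenth and repeating both binding and imaging. Adding a signal peptide may raise expression without evening it out.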